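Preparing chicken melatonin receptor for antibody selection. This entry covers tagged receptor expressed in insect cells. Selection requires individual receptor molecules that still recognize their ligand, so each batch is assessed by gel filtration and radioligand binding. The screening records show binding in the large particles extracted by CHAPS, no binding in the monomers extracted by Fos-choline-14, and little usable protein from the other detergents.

1. Extract with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v). The former disperses the receptor, while the latter protects binding.
2. Use 0.1% of each during chromatography. Never let CHAPS outweigh Fos-choline-14 here, because seemingly gentler, CHAPS-heavy buffers favor oligomers.
3. Do not raise CHAPS to its critical micelle concentration of about 0.5%. Its partner already provides micelles.
4. Assay the monomer peak, since these amounts are established only for MT1 made in yeast. If necessary, vary CHAPS alone and keep the lowest level that retains binding.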